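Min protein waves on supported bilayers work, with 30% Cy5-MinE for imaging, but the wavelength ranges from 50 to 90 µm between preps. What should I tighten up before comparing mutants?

I'd tighten the active MinE to MinD ratio first, since wavelength is sensitive to it and more MinE generally shortens the waves. Use single-use aliquots from one batch of each, spin out aggregates, and measure concentration afterwards. Around 1 µM of each is a good reference. Cy5 can alter MinE activity and skew concentration measurements, so correct for dye absorbance and drop to about 10% labeled protein from one batch.

Next come the bilayer and buffer. Anionic lipid content and salt both change membrane binding, so use one lipid mix, such as 70:30 DOPC:DOPG, and one buffer stock. Rinse out any calcium used for fusion, and leave a fixed chamber volume, because leftover wash buffer quietly dilutes your proteins. Use fresh 2.5 mM ATP with 5 mM magnesium, hold temperature within a degree, and cover the chamber.

To locate the variation, run one protein mix on bilayers from different preps, then different protein preps on matched bilayers. Measure wavelength and speed at a fixed time once patterns settle, across several fields away from the walls.

For the mutants, run wild type alongside every time and treat at least three independent days as your replicates. If scatter persists, normalize to that day's wild type and compare short MinE titrations, which reveal shifts that a single concentration can miss.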